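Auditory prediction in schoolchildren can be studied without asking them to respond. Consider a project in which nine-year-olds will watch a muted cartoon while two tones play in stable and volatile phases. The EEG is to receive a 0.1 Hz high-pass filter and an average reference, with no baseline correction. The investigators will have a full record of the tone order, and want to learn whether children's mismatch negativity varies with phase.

Label the recordings in two ways, and compare the phase effect under both while leaving preprocessing untouched.

For the first labelling, follow convention. A deviant is a pitch change after five or more identical tones, and a standard is the sixth tone of a run.

For the second, accept any tone preceded by at least two identical tones, calling it a deviant if the pitch changes and a standard if it does not. Standards will greatly outnumber deviants. Sort both by preceding run length, and subsample the standards in each group until the numbers agree. If thirty deviants follow runs of four, retain thirty standards that follow runs of four. This balancing is an integral part of the rule.

Under each labelling, average every child's deviants and standards separately by phase. Subtract standard from deviant, and then subtract the volatile difference from the stable one. Estimate this interaction and its confidence interval across children, using the same electrodes and latencies for both labellings.

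The extra work is needed because a clear mismatch negativity does not make a null interaction trustworthy. In healthy young men, with the preprocessing planned here, the conventional rule produces a strong overall response but sometimes misses that it is larger in stable phases, at about 200 ms, in tests corrected across sensors and times. The matched two-repetition rule detects this, at the cost of defining deviance less specifically. The strict rule probably suffers from noise due to low trial numbers and remaining slow drift.

That advantage belongs to one adult paradigm and is not established in children, which is why both rules are applied. Similar estimates and intervals indicate that labelling matters little, while a shifted estimate or a wider interval shows where it does matter. Plan both analyses from the outset and report them together.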